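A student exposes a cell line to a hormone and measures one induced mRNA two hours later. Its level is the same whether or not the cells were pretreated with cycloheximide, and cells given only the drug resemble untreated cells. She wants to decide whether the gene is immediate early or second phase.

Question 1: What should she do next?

Answer: She should find when the mRNA first rises and test all four conditions then and later.

Question 2: Why is her present result insufficient?

Answer: RNA can keep accumulating under cycloheximide, erasing an early shortfall by two hours. A quiet drug-only control does not exclude this.

Question 3: How should she read the new measurements?

Answer: On a linear scale, the fraction lost is 1 − (both − untreated)/(hormone − untreated). An early loss of 20–80% conventionally means probable second phase, regardless of recovery. Immediate early requires losses below 20% throughout.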